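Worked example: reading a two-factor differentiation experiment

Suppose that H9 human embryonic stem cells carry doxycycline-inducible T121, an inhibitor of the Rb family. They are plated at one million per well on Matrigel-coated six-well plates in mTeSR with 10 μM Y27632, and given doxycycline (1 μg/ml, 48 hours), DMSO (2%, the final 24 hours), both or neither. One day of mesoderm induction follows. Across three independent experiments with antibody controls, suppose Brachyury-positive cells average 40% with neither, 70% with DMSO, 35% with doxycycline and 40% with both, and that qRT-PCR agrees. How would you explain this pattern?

Compare the effect of DMSO within each background. Without doxycycline, it raises Brachyury-positive cells from 40% to 70%, a gain of 30 percentage points. With T121 induced, it raises them from 35% to 40%, a gain of only 5. If the treatments acted additively, the combination would give about 65%. The qRT-PCR agreement shows that the pattern extends to the transcript and is not a quirk of staining.

Could doxycycline or T121 simply leave the cells too unwell to differentiate? A general impairment should also substantially lower the response without DMSO, yet that barely moves, from 40% to 35%. Doxycycline at 1 μg/ml for two days is also a routine, well-tolerated exposure. What disappears is specifically the benefit of DMSO. Y27632 and plating density are shared by all four groups.

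The biology fits this reading. Embryonic stem cells have a short G1 phase, during which they are particularly responsive to differentiation signals. DMSO favours active, hypophosphorylated Rb and accumulation in G1. T121 binds Rb, p107 and p130, releasing E2F and overriding that restraint. Because it inhibits all three, the result applies to the family as a whole.

The explanation is that DMSO primes these cells for mesoderm induction largely through the Rb family, probably by extending G1. Inhibiting the family removes most of that enhancement while leaving baseline differentiation nearly intact.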